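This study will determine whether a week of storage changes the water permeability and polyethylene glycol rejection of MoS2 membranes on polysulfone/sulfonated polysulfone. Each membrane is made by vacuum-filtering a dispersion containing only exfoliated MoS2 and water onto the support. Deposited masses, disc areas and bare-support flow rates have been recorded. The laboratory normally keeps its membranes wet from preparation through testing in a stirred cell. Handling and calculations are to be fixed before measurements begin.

Membranes will be kept wet as usual. Brief drying before immersion is useful for coatings built by alternate dipping in polycation and MoS2, which can otherwise peel from this support. These films are vacuum-filtered and contain no spacer, so that treatment does not apply, and drying would restack them irreversibly. We will calculate permeability as volume/(area × time × pressure) and steady-state rejection as one minus the ratio of permeate to feed concentration. Each disc will be measured under identical conditions before and after storage, and we will report the paired changes.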